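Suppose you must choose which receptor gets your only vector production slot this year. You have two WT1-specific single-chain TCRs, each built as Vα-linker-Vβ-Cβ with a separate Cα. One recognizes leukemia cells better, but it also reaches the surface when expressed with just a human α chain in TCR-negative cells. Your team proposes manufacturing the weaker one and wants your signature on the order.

Before signing, ask what else that α could have paired with. It had nothing, so rescue was expected. Retest both candidates with an unrelated full-length β, which captures α, and with Cα, which competes for the construct. Include a CDR3α mutant that is expressed normally but cannot bind multimer. If parental α restores binding despite both competitors, Vα replacement persists. If little returns and the unmutated receptor still binds strongly, keep your better candidate. Experience with this assay is limited and it cannot establish clinical safety, so confirm in primary T cells before ordering.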